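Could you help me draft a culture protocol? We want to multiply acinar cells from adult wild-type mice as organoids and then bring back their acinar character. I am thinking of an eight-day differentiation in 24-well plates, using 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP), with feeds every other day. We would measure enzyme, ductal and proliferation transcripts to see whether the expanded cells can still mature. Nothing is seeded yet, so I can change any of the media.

The most valuable change you can make is to put those two drugs in the day 0 and day 2 feeds only. Four days of treatment followed by four days without produces a strong late increase in Amylase and Cpa1 mRNA. Including them in every feed does not. During the second half, dexamethasone lowers both transcripts, while PPP lowers Amylase.

Here is how I would run it.

1. Establish the cultures from clusters of acinar cells, and differentiate at low passage. Single cells and older cultures recover less well.
2. For expansion, use 10% R-spondin1 conditioned medium with EGF (50 ng/mL), CHIR-99021 (4 µM), CP-673451 (0.25 µM) and A83-01 (0.5 µM). Substituting 10% serum or an EGF and bFGF medium leads to poor recovery.
3. Make your differentiation base from Advanced DMEM/F12, B-27, HEPES and GlutaMAX. Add N-acetylcysteine and nicotinamide (1 mM each), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Leave out EGF.
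4. Take baseline RNA, then add dexamethasone and PPP to this base at your proposed doses for the first two feeds.
5. On day 4, aspirate thoroughly and give base without either drug. Do the same on day 6. All the base ingredients stay, above all nicotinamide.
6. On day 8, assess Amylase and Cpa1. Loss of Krt19 and Mki67 happens with continuous dosing too, and does not show that the cells have matured.

Expect incomplete restoration, and describe it as mRNA recovery, since an advantage for secretion has not been established. It is possible that newly acinar cells respond differently to the drugs, although stress or cell loss from prolonged exposure could also explain the suppression. You don't need to resolve that to get the benefit. Go ahead, and label the day 4 and day 6 medium "no dexamethasone, no PPP" before you begin.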